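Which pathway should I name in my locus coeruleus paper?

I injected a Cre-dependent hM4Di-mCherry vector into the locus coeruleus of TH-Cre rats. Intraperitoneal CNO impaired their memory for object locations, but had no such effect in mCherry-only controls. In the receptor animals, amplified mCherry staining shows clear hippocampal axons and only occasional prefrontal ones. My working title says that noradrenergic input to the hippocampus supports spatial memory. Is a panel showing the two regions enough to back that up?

That panel would show where receptor is detectable, which may be only part of where the neurons project. A membrane receptor fused to mCherry need not fill axons as free mCherry does, and amplification may still leave branches invisible. Because your CNO reaches the cell bodies, output through those branches can fall as well. The error makes an experiment look more selective than it was.

1. Map the projections in your mCherry-only rats. This matters most, and you may already have the tissue. The comparison requires similar serotype, promoter, titer, volume, coordinates and expression time. Otherwise, co-express a distinguishable cell-filling reporter with the receptor in new animals, which also lets you compare within each brain.

2. Confirm that both constructs labeled similar cell-body populations. Look for spread into nearby catecholamine groups, which have projections of their own.

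3. Stain matched hippocampal, prefrontal and other target sections together, and image them with the same settings. Wherever free mCherry extends beyond the fusion, count the region as potentially affected, although this does not prove it was inhibited. If both maps favor the hippocampus, you can claim preferential targeting.

4. To attribute the deficit to hippocampus-projecting neurons, inject a retrograde Cre-dependent Flp vector into the hippocampus and a Flp-dependent receptor vector into the locus coeruleus. Then repeat the memory test. Any collaterals of those neurons will still be exposed.

5. Before describing the prefrontal cortex as spared, measure norepinephrine release there with and without CNO.

The evidence for narrower fusion labeling is limited and qualitative. Trafficking is the likely cause, but expression level and injection differences may contribute, so let your own comparison decide.

Meanwhile, name the locus coeruleus neurons in your title and write, "Receptor staining was evident in hippocampal axons and sparse in prefrontal cortex. The fusion may underreport projections, and systemic CNO may have reduced output to both."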